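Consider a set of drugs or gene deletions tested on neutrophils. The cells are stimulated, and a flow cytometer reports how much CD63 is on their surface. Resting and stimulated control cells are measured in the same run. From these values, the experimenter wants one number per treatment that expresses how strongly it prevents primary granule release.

Write stimulated surface CD63 as S = B + G + V, where B is the resting level, G comes from primary granules, and V comes from other vesicles. Only G represents the release of interest.

Removing B requires unstimulated cells under the same treatment, because disrupted kinase signaling can lower it. If controls rise from B to 5B and a treatment halves B, borrowing the control baseline inflates inhibition by 0.5B/4B, or 12.5 percentage points.

Correct subtraction still leaves G + V. With release abolished, the readout can stay near half its stimulated value. Because treatments spare V unequally, no single rescaling recovers G.

A cargo measurement is therefore needed. Assay myeloperoxidase in supernatants from matched stimulated and unstimulated wells, excluding toxic treatments, which cause leakage. With Δ denoting each pair's difference:

Percent inhibition = 100 × (1 − Δtreated / Δcontrol).

Calculate this within experiments, average at least three, and rank on myeloperoxidase, reporting CD63 separately. The size of the discrepancy is poorly established, so compare both readouts before relying on CD63 alone.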